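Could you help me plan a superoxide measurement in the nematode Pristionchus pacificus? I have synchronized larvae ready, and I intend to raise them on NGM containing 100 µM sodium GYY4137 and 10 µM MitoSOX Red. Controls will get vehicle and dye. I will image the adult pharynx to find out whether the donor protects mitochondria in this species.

Keep those reagents on different plates. GYY4137 can quench MitoSOX itself, so your animals could look protected with their superoxide unchanged. Treat without dye, wash three times in M9, and stain both groups briefly in darkness on donor-free plates.

Evidence for the interference is limited and this workaround needs piloting, so begin without animals. Compare vehicle, donor, dye plus vehicle, and dye plus donor on seeded plates and in buffer containing xanthine and xanthine oxidase. Calculate (dye with donor − donor)/(dye with vehicle − vehicle). Anything reproducibly below one rules out shared plates.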